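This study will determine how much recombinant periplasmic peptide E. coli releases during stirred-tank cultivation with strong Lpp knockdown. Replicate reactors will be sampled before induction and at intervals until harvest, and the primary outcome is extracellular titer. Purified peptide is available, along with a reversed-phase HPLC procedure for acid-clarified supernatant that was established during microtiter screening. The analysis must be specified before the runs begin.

Tricine SDS-PAGE of untreated supernatant, heated in SDS buffer, will be the primary assay. Intact Coomassie bands will be read within the linear range of same-gel standards, with titer (g/L) calculated as micrograms per microliter of original supernatant. Acid preparation can lose almost all product in these cultures, probably inside outer membrane vesicles, and neither spike recovery nor microtiter performance excludes this. Because the evidence comes from a single peptide and host, we will run both assays on early, middle and late reactor samples. HPLC will take over only if all agree within replicate error.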